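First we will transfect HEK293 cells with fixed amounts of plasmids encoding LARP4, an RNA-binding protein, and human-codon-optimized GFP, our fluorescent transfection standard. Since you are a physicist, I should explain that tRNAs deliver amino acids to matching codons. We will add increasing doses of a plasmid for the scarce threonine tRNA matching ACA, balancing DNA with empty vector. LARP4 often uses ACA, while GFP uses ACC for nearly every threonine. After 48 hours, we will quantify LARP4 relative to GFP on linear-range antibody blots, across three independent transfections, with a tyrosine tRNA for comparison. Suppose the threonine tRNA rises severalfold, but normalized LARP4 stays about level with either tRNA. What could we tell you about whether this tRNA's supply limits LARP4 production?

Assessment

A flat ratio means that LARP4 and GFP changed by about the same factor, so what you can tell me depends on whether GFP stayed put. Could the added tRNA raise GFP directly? Your codon contrast argues against it, but GFP still needs threonine, and the whole distinction rests on the third base, where decoding is least strict. If threonine tRNAs are generally in short supply, even inefficient help at ACC might matter. I cannot settle that from pairing rules. The missing fact is an empirical one: in HEK293 cells, extra copies of this tRNA tend to raise codon-optimized GFP despite its ACC codons. Loose pairing is only a suspected explanation.

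Your denominator can therefore follow the very thing you are varying. Doubling both proteins gives the same ratio as changing neither, so a matching flat line with the tyrosine tRNA offers no reassurance.

You could tell me only that LARP4 did not respond detectably more than GFP, and I am sure that does not exclude limitation. Measure each against total protein across your three transfections, and include a GFP-only dose series. I would expect GFP to climb, by an amount you need to measure, in which case a level ratio means LARP4 climbed too.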